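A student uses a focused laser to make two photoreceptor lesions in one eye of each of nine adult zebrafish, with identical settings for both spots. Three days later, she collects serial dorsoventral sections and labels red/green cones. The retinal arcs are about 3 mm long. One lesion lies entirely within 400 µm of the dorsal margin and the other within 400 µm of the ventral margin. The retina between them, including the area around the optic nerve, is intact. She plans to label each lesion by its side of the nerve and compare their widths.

She should label the lesions by their side of the nerve, as planned, and compare the widths within each fish.

**Question 1. When can this labeling go wrong, and does that apply here?**

The zebrafish optic nerve head is ventral to the midpoint of the retinal arc. Damage between those two points is therefore dorsal to the nerve while belonging to the ventral half. This matters after diffuse bright light, which can put a band of damage in just that stretch. Her lesions are both near the margins, more than a millimeter from the midpoint, and the center is intact. Either landmark gives the same labels and widths, so nothing needs reassigning.

**Question 2. How should she make the comparison?**

First, she should follow each lesion through the serial sections and select the section where it is widest, so that a cut through one spot's edge is not compared with a cut through the other's center. Second, she should code the images and mark the borders with one fixed criterion for cone loss, judged against matching positions in unlesioned eyes. Third, she should measure the distance between the borders along the photoreceptor layer in micrometers. Fourth, she should decode the images and subtract ventral width from dorsal width for each animal. Finally, she should plot the nine pairs and report the mean difference with a confidence interval. A paired t test is suitable if the differences are roughly normal.

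**Question 3. What would a consistent difference mean?**

It would show that the same laser settings leave a wider red/green cone lesion at one peripheral site than at the other after three days. Width does not give the fraction of cells lost, which requires counts inside the lesions. It also does not establish a difference in intrinsic sensitivity, since focus and delivered light may vary between the sites.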